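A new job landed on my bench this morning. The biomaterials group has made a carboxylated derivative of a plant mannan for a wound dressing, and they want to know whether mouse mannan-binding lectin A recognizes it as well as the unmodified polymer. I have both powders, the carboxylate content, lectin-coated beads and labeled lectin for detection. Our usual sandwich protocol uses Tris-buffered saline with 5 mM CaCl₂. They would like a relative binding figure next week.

The usual approach is to run both polymers in that one buffer, but it could charge the modification with a loss partly caused by the conditions. Human mannan-binding lectin can underread carboxylated yeast mannan at 5 mM calcium and recover partway at 30 mM and above. Evidence beyond that pair is thin, so I must test mine. A large calcium excess over carboxylate settles nothing, since local association, screening or conformation could matter without any depletion.

First, I'll make 20 mM Tris, 150 mM NaCl and 0.1% Tween-20 at pH 7.4 with 5, 30 and 100 mM CaCl₂. Each sample will stay at its assigned level during capture, washing and detection.

Next, I'll dilute both polymers twofold from 100 ng/mL in every buffer, shifting the range if this pair requires it. Native mannan can saturate at just a few ng/mL, so I'll go well below that. Each buffer gets its own blanks, and EDTA in excess of calcium should eliminate binding.

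The deciding quantity is R, the derivative concentration divided by the unmodified concentration producing the same unsaturated, blank-corrected signal. If R drops and the unmodified curve doesn't move, some of the deficit belongs to the buffer. My main figure will come from the lowest calcium level where R levels off, with extra levels if it is still falling. I'll hand over the entire series.

I'll also set 30 mM calcium beside 5 mM calcium with 75 mM extra NaCl. Their ionic strengths match, so similar recovery would point toward general screening.

Before attributing any leftover gap to chain breakage, I'll get molar masses by size-exclusion chromatography with light scattering. Other oxidation levels would help, if available. Because a dressing meets tissue fluid, I'll add a run near 1.2 mM free calcium. My report will explain that these values reflect capture and detection together, so they aren't affinities per residue.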